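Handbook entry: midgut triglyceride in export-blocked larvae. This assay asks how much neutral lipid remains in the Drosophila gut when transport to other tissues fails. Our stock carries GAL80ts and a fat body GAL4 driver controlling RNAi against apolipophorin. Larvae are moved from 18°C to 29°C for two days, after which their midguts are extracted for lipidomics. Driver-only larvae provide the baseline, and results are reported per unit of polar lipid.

Keep the two-day induction. A harvest at about 6 hours is needed when export is blocked with dominant-negative dynamin in enterocytes, because those guts load quickly and lose much of the fat by 24 hours, perhaps through failing uptake. This stock depletes lipophorin and leaves dynamin alone, so retention is sustained.

1. Shift knockdown and control larvae together, because temperature itself affects growth and metabolism.
2. Allow the full induction period. RNAi needs time to act, and lipophorin already in circulation must decline, so an early harvest could miss the effect.
3. Collect animals at matching developmental stages, since gut stores vary with development and feeding.
4. Stain several siblings with Nile red to confirm that the posterior midgut is loaded. If it is not, check knockdown efficiency.
5. Remove adhering fat body during dissection, because its triglyceride would contaminate the sample.
6. Assay spare guts so that the internal standard suits the amount present.
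7. Divide triglyceride by polar lipid to correct for tissue quantity, and read an increase over controls as retention.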